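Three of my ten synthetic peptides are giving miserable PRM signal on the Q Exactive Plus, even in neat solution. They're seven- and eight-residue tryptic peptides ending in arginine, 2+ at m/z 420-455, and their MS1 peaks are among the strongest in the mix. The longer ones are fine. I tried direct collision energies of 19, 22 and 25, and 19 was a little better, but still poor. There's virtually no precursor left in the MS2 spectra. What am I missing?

You're probably still overfragmenting them. Strong MS1, no surviving precursor and an improvement at 19 all point that way. On a Q Exactive Plus, short 2+ peptides like yours usually do best at a direct CE of 10 to 12, about half the equivalent of NCE 27, probably because they cleave so easily that extra energy destroys the useful fragments. Check whether the method uses CE or NCE, since the same number means different energies, and whether an inclusion list entry overrides your setting.

Peptides vary, so infuse the mix, or run short injections, at direct energies of 10, 12, 14, 16 and 18 eV. For each peptide, choose the value that maximizes the best three or four y ions. Signal may simply fall from 10, the instrument's minimum, in which case use 10. Set those individually in the inclusion list and leave the longer peptides alone.

Your existing spectra offer a quick check. If immonium ions and arginine y1 at m/z 175.119 dominate, excess energy fits. If there are strong larger fragments that you aren't extracting, add them, including doubly charged y ions and b ions. If the spectra are nearly empty, suspect isolation and check the listed m/z, charge and scheduling. At 10 eV you should see strong fragments, intact precursor or both. If not, try a 3 m/z window and check the quadrupole calibration.

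Should lower energy restore the precursor without ever giving useful fragments, use targeted SIM, checking selectivity in matrix, or choose other peptides.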